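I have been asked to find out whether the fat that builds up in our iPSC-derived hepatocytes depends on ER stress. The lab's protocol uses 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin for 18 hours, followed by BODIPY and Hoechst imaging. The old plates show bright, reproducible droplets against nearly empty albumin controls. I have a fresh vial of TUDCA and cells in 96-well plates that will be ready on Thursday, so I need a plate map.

First I must vary the palmitate, with matched wells lacking thapsigargin at every level. Our recipe was chosen for brightness, and at 200 µM palmitate TUDCA may do essentially nothing even if it works at lower loads. Fatty acids alone can supply over half of that signal. The combined stress might also overwhelm the chaperone, though that idea is untested.

I will use 0, 50, 100 and 200 µM palmitate, keeping 25 µM oleate throughout because thapsigargin alone leaves little lipid to rescue. Each level gets fatty acids with and without 1 µM thapsigargin, each with and without 500 µM TUDCA added beforehand. Carrier, TUDCA-only and thapsigargin-only controls bring me to 19 groups, or 57 wells in triplicate. My primary comparisons will be 0 and 50 µM.

At 18 hours I need lipid per cell for fatty acids alone (F), with thapsigargin (S), and with thapsigargin plus TUDCA (R). Then (S − F)/S tells me how much of the signal the stressor supplies, and (S − R)/(S − F) tells me how much of that TUDCA removes. I won't trust the second ratio where S is close to F.

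I should also check that nuclear counts hold steady and whether TUDCA lowers lipid without thapsigargin. A sister plate will give me CHOP and spliced XBP1 at about 4 hours, before the transcripts fade. If TUDCA leaves those unchanged, unchanged lipid tells me little. Spare wells can take 20 µM obeticholic acid, 24 hours ahead of the full cocktail, as a positive control.

Thursday is only a pilot, since these cutoffs rest on one donor line, dose and time point. I will pick the lowest load where S clearly exceeds F and confirm rescue there in independent experiments. That would support a contribution from ER stress at that load, bearing in mind that TUDCA has other actions.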